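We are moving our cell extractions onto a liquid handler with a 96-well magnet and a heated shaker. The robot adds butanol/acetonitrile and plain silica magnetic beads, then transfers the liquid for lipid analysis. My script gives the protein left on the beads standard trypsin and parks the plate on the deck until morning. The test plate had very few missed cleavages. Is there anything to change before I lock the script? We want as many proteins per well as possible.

Change the digestion. Per 100 µg of protein, dispense 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide, then 10 µg of heat-stable rapid trypsin. Shake at 1,000 rpm and 60 °C for 40 minutes. With protein aggregated on silica this way, expect roughly a quarter more identifications than overnight at room temperature. Missed cleavages describe only recovered peptides, so they can look best in the digest that finds the fewest proteins. The evidence is narrow, so try four equally loaded wells each way and compare protein counts.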